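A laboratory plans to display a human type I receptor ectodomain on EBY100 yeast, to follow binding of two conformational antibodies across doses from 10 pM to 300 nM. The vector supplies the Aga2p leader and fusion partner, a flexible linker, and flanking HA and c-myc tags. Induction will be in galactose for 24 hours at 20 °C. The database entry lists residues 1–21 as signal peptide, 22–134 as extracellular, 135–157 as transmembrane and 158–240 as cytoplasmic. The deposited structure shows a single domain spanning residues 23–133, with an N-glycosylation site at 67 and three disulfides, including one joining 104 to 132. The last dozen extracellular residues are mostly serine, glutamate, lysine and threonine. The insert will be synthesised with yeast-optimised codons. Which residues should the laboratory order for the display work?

We can start from the annotated ectodomain, 22 to 134, and ask whether either end should move. Extending the N terminus would bring in the human signal peptide. The vector already supplies a leader, so we would only be adding a hydrophobic segment that could hinder folding. Trimming gains us nothing either, because the domain begins at 23.

At the C terminus, a shorter construct can shed a floppy, protease-sensitive stalk, and those last dozen polar residues do look like one. Serine and threonine could also attract yeast O-mannosylation. But that stretch runs from 123 to 134, and the structure continues to 133, with cysteine 132 bonded to 104. Cutting it would remove part of the fold and leave an unpaired cysteine, putting both conformational epitopes at risk. Going longer might give that disulfide more room, but 135 is already transmembrane. Ending at 134 keeps the whole domain, and the vector's linker and tags provide the spacing.

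Should we alter anything inside? Yeast will probably put a larger, mannose-rich glycan on residue 67, which could mask an epitope, but removing it could impair folding, and nothing we know places either antibody there. We keep it. Three disulfides are well within what the yeast secretory pathway usually handles, and induction at 20 °C favours folding over speed of production, which suits us.

Finally, more displayed protein gives more signal but also removes more antibody from solution. At 10 pM, 100 µL holds about 600 million antibody molecules, whereas an assumed 100,000 cells with a typical 50,000 copies each offer five billion sites. That could distort the curve for a tight binder, so we should scale volumes and cell numbers to keep antibody in about tenfold excess at the lowest doses. It has no bearing on the boundaries.

We can order residues 22 to 134 with high confidence, keeping the native amino acid sequence.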